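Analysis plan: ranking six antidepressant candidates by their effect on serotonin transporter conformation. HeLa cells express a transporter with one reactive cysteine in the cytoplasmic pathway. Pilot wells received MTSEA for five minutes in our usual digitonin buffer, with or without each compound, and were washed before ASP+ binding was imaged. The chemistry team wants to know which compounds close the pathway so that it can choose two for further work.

Ranking will wait until reagent access no longer limits inhibition. Even millimolar MTSEA can leave cytoplasmic cysteines unmodified in poorly permeabilized cells, so the pilot curves may reflect entry into the cell as much as conformation.

We will cross digitonin doses from zero to beyond 25 μg/mL with five-minute exposures to 1 μM to 5 mM MTSEA. After washing, we will measure plasma membrane ASP+ fluorescence, subtract the signal remaining with 10 μM fluoxetine, and normalize to MTSEA-free wells at the same digitonin dose. We will adopt the lowest dose that gives maximal inhibition while preserving binding. APP+ accumulation should be nearly gone at that dose, and the parent construct lacking the cysteine should react far more slowly.

Each compound will then be retested at that dose, present only during modification and washed out into a common assay buffer. We will calculate k = ln(2)/(300 s × IC50), with IC50 in molar units, and rank compounds by k relative to vehicle. Lower ratios will suggest a more closed pathway. Because the shifts of interest may be only twofold or threefold, limited access could obscure them.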